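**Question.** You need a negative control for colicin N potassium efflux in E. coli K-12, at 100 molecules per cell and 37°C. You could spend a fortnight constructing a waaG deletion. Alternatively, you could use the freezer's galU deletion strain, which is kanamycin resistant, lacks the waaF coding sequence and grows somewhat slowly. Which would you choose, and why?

**Model answer.** The freezer strain has a blocked precursor supply, and such blocks can let through enough material to drive a sensitive response. Deleting galU alone leaves efflux close to wild type, probably because some glucose still reaches the lipopolysaccharide and forms receptor.

That explanation requires somewhere to attach the glucose. WaaF adds the second heptose, on which the first glucose sits. This strain lacks WaaF, so leftover UDP-glucose cannot become receptor.

Use the freezer strain. Whereas a supply deletion alone would be unsuitable, loss of this transferase gives both resistance in growth and no efflux. Run it beside the parent as usual, zeroing each trace at addition and subtracting untreated drift.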